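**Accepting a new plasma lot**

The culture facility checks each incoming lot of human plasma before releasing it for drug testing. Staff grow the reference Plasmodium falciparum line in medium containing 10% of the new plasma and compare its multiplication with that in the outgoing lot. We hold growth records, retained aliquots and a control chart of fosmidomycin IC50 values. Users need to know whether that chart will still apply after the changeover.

1. **Compare fosmidomycin curves in both lots.** Growth checks miss salvageable lipid, probably geranylgeraniol, which protects parasites once isoprenoid synthesis is inhibited. Even 10% plasma supplies enough.
2. **Delipidate part of each lot.** Pairing separates the lipid effect from donor differences.
3. **Dialyze, then supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.** This removes solvent and supports growth without replacing prenols.
4. **Center its twofold series on one third of the charted IC50, extending sixteenfold each way.** A roughly threefold fall is expected, but evidence is sparse, so confirm both plateaus.
5. **Run everything together and record log[IC50(whole)/IC50(delipidated)] per lot.** Differing ratios suggest differing protection. Restart the chart if the whole-plasma values reproducibly differ.
6. **Include 5 µM geranylgeraniol with higher drug doses.** Rescue shows that salvage works.
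7. **Test a prenol kinase knockout at much lower doses, if stocked.** It should barely shift, so a full shift suggests an artifact.
8. **Never list delipidated plasma or lipid-rich albumin as a zero-salvage standard.** Cultures in either still have access to prenols.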